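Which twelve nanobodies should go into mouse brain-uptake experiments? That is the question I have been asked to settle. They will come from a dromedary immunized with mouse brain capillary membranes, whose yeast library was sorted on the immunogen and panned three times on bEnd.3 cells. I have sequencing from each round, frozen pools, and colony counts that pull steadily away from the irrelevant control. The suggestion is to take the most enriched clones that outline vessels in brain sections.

These read counts arise from yeast sticking to anything in a culture well, including the matrix that bEnd.3 cells secrete. Capillary membrane preparations can contain matrix as well, so my most enriched clones might largely recognize basement membrane. They would surpass the irrelevant control and outline vessels, yet offer no cell-surface receptor binding to carry cargo into the brain.

The shortlist must wait while I reselect from the pool frozen before panning. I'll prepare bEnd.3 matrix by enzyme-free decellularization, since a final cleanup on collagen would probably miss most offenders. Each round, the first included, will consist of two cold hours on matrix, immediate transfer of unbound yeast to live cells for another two, and regrowth of what stays after washing.

I'll count both bound fractions and compute (cell output/cell input) ÷ (matrix output/matrix input). Once that is well over one and cell recovery clearly tops the control, I can screen clones on both substrates. The benefit of subtraction itself has not been isolated, so those checks matter. My twelve must prefer cells and, as soluble proteins, bind both live cells and vessels.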